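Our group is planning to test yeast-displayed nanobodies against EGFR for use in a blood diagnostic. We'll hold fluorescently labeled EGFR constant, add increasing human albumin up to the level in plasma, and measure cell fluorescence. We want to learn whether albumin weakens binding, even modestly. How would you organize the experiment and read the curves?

Most people would subtract a non-binding clone and treat a level curve as no competition. That assumes a flat baseline. With small helical binders on staphylococci, biotinylated ERBB2 and streptavidin-phycoerythrin, high albumin lifts binders' signals while non-binders stay at background. For your yeast assay, this is a risk to check.

First stain a non-binder and a reference, an unrelated EGFR binder that does not bind albumin, at 0 and 600 µM albumin in matched buffer. If neither changes, a flat baseline is reasonable. If only the reference brightens, the baseline is moving, and subtraction won't fix it. Brightening of both suggests nonspecific staining, while a dimmer reference suggests interference with EGFR or detection.

Then carry both controls through your full series, including 300 µM. Compare curves by overlay, because the reference need not rise by the same factor as your nanobodies. Call a shared increase retained binding, which neither establishes tighter affinity nor excludes weak competition. Flag for competition any nanobody that dims while the reference holds or brightens.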